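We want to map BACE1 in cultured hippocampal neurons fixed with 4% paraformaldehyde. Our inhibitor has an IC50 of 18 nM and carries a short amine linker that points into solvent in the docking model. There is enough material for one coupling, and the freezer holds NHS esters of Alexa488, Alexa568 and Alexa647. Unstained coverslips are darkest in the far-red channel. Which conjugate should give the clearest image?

Couple Alexa488, and measure the conjugate's potency beside the parent inhibitor. The reason follows from how the image forms.

A pixel records background plus light from bound probe. With N accessible enzymes, brightness b per probe and occupancy f, the specific signal is N × b × f. At equilibrium, binding balances release, so kon × c × (1 − f) = koff × f, where c is free probe concentration. Since Kd = koff/kon, we obtain f = c/(c + Kd).

Choosing by background assumes that Kd is independent of dye. But the dye is roughly as large as the inhibitor and forms part of the ligand, even on an exposed linker. An Alexa647 conjugate can be over a hundredfold less potent than its rhodamine counterparts, Alexa488 and Alexa568.

Suppose c is 100 nM. A Kd of 4 nM gives 96% occupancy, while 400 nM gives 20%, and washing removes more. Such weak probes can stain live overexpressing cells yet fail after fixation.

This dye ranking rests on one inhibitor, and IC50 only approximates Kd. Therefore, test 100 to 300 nM probe for 15 minutes on fixed and unfixed neurons, and confirm that preincubation with 2 µM unlabeled inhibitor abolishes staining.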